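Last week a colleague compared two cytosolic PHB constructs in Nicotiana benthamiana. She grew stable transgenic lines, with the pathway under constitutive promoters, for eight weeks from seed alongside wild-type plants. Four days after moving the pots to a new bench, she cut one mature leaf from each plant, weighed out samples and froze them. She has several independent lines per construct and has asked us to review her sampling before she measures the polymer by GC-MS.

Most people would simply assay these leaves and compare PHB per gram, and that is the right course here.

Harvest timing becomes a trap when a cytosolic pathway has only just been delivered by agroinfiltration. Polymer can still be undetectable three to five days later, despite strong expression, which is why such leaves are infiltrated again on day 5 and taken on day 13. Her plants, however, inherited the pathway and express it constitutively. Their mature leaves have had weeks to accumulate product, and moving the pots did not restart that clock. She has no fading pulse of expression to renew and no reason to postpone the analysis.

She should proceed as follows.

1. Check that the sampled leaves were of comparable age, and note any stunting or yellowing of the plants.
2. Grind about 100 mg of each weighed sample, handling the wild type identically.
3. Wash the powder once with methanol and twice with ethanol, for one hour at 55°C each time, to remove soluble compounds.
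4. Add 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as the internal standard. Heat for four hours at 100°C in suitable sealed tubes.
5. Cool the tubes, add 4 mL of 0.9 M sodium chloride and silylate some of the lower phase.
6. Record m/z 189 for the PHB derivative and m/z 203 for the internal standard. Convert their ratio to polymer mass using pure PHB processed in parallel, then divide by tissue mass.
7. Verify that the reference construct is above wild-type background and the quantification limit before ranking.

She should treat independent lines as the replicates for comparing constructs, since insertion site affects expression. If a line is low, she can check it for silencing. Her single harvest suits the question, and she can start on the frozen samples.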